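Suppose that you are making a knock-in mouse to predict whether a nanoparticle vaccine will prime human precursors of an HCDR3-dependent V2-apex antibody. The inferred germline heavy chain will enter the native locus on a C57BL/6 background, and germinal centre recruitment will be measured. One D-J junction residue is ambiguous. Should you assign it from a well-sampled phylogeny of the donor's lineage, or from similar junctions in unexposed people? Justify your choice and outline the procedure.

Model answer: The design makes a single receptor represent a varied population. Tracing that receptor's ancestry reveals how a random process came out once, and better tracing cannot reveal how it usually comes out.

The phylogeny estimates one donor's junction, but each human recipient trims and fills junctions independently. If the donor's residue happens to be unusually good for binding, the mice may respond to a vaccine that would miss common human precursors. The size of any such bias is unknown, but it would be bred into every animal.

The unexposed repertoires are therefore the right source. After reverting the clearly templated positions, search deep heavy-chain data from several people for the same stretch, from the D motif through the J-encoded end of HCDR3. Keep the spacing and allow any amino acid at the ambiguous site. Examine loops of the antibody's own length first, widening the range if matches are scarce. Count each clonotype once per donor, and confirm that the commonest residue recurs across donors. Put it into the targeting construct, even if it matches neither the mature antibody nor the D gene and seems likely to weaken binding.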